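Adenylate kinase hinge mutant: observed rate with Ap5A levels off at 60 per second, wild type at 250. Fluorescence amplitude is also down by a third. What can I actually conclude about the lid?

You can conclude that a first-order step limiting formation of the Ap5A complex is about four times slower in the mutant, provided both plateaus are well defined. That corresponds to roughly 0.85 kcal/mol on the apparent barrier at room temperature. Slower lid closure is a reasonable interpretation, but these data alone don't establish it.

If binding precedes closure, the plateau is the sum of the closing and reopening rates, probably dominated by closing for a ligand as tight as Ap5A. However, you would also get a plateau if the mutant had to open, or leave a nonbinding state, before accepting ligand. The NMP-binding domain moves too, so assigning the step to the lid depends on where your probe sits.

The smaller amplitude doesn't show that the lid closes only two thirds as far. It could equally reflect inactive protein, altered probe brightness or labeling, or a population that is already closed. Dead-time loss works in the opposite direction: with a 1.5 ms dead time, you miss about 30% of the wild-type signal and only 9% of the mutant's, so the true difference may be larger.

I'd first record free and Ap5A-saturated emission spectra at matched protein concentrations, to see whether the starting or final state has changed. Then titrate a few micromolar enzyme, well above the Kd, with Ap5A. A breakpoint at two thirds of the wild-type value would explain the amplitude as inactive protein while leaving the rate result intact. Measure kcat as well, since opening limits turnover in the well-studied bacterial enzymes and may also have changed. A kcat clearly above 60 per second under the same conditions would mean your Ap5A step doesn't represent a required step in turnover. To claim incomplete closure, you would need a distance measurement such as lid-to-core FRET.

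For now, you could write: "The mutation lowers the limiting rate of the Ap5A-induced fluorescence change about fourfold, consistent with a slower conformational transition associated with binding."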